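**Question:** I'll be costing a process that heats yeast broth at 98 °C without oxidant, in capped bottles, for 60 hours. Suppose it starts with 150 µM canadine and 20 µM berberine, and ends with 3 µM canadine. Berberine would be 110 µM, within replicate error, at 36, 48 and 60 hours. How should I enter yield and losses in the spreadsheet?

**Best answer:** Writing off a gap in a mass balance assumes that the process has finished, and a partial indicator can give false assurance of that. In fly mutants, similarly, nerve branches can look healthy while their synapses fail. Vanishing canadine is such an indicator: after a few hours most is gone, yet plenty of berberine is still to come, probably from partly oxidized material.

For that to spoil your accounts, berberine would have to be still rising when heating ends. In your case the product itself is steady across the last 24 hours, which is the condition under which a deficit can be counted as loss.

Use the ordinary balance. New berberine is 110 − 20 = 90 µM, a net yield of 60%. Enter 2% as unreacted canadine and the remaining 57 µM, or 38%, as loss.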